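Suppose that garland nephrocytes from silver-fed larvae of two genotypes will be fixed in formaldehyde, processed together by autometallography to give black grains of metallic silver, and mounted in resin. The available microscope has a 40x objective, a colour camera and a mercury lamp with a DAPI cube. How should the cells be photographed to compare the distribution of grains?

Model answer: Locating a deposit by its colour can fail if it remains in a pale form until illuminated. Silver inclusions in nephrocytes that have only been fixed can be yellowish and easily missed. They need about 10 seconds of mercury light through the DAPI filter, applied equally to every sample, which browns them permanently, probably by reduction to metal.

That benefit depends on the inclusions being pale to begin with. Autometallography will already have made these grains black and metallic, so UV has little to add to their contrast.

Ordinary brightfield photography is therefore correct, and the mercury lamp can stay off. Set up Köhler illumination at 40x, choose camera settings on a normal control, and keep them for both genotypes. Capture several focal planes through each cluster so that grains at every depth are recorded.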